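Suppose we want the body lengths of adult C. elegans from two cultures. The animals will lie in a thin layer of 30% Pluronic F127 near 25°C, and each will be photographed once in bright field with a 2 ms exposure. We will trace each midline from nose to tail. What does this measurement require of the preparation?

Start by multiplying speed by acquisition time. A camera collects light throughout its exposure, so a point moving at speed v for time t is smeared over a distance b = v × t.

Uncompressed adults in this gel cover roughly 100 µm in five seconds, giving v ≈ 20 µm/s. Over a stack lasting seconds, b reaches tens of microns or more. That is why detailed stacks need gel plus compression with 30 µm spacers, which reduces mid-body and tail motion to 1–2 µm per five seconds.

Our entire acquisition, though, lasts 0.002 s. Therefore b ≈ 20 × 0.002 = 0.04 µm. An adult is about 1,000 µm long, and there is no second frame to align. Even ten times that speed would produce less than half a micron of blur, so compression is unnecessary.

Motion in gel differs between labs, so take a quick time-lapse and substitute your own v. Then photograph the worms in gel alone, trace those lying in focus along their length, and convert pixels to microns.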